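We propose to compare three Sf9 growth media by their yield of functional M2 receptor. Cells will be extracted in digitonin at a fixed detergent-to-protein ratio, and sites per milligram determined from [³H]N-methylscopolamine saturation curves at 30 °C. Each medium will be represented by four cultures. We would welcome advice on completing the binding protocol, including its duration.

Unequal exposure to detergent would be most reviewers' objection, and your fixed ratio answers it.

My concern is that a single endpoint is being read as an amount of material. Where binding sites alter slowly during an assay, that reading also reflects how far the alteration has gone. In these extracts, binding passes through a maximum at about 20 minutes and then recedes for hours, probably because sites move to lower affinity. Stopping at the strongest signal, or after five dissociation half-lives, could exaggerate your yields. Single-exponential dissociation would give no warning.

Please specify about 15 hours at 30 °C. Binding is level from 9 to 21 hours, so the earlier fall is no reason to shorten the assay for the receptor's protection. For one extract from each medium, include a time course below, near and above the expected Kd of 10 nM, and require agreement at 9, 15 and 21 hours before comparing yields.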